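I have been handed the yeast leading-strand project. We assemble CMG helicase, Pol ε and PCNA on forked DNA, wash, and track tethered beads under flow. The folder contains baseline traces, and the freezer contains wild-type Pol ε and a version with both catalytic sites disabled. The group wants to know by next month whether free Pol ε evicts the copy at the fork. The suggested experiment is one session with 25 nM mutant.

My first instinct is to predict shorter runs, but that assumes the mutant only competes. Pol ε binds CMG, so extra copies might steady the helicase without evicting anything. In L ≈ v/(k₀(c) + k_ex·c), with run length L and speed v, raising concentration c could lower spontaneous stopping, k₀, enough to mask displacement, k_ex·c. Runs could even grow.

Above all, then, I need a 25 nM wild-type condition beside the mutant and baseline. Equal lengthening would point to stabilization. Mutant runs shorter than wild-type runs would suggest exchange, but I need them below baseline to argue eviction. Taking an empty place shortens nothing.

I will also give the mutant to CMG alone and look for longer unwinding. I must score continuous runs apart from total travel and leave out lengths within the noise of idle beads. Restarts with only mutant free would tell me the original enzyme stayed.

Finally, a bulk time course with saturating mutant should show whether it competes at all. Any extra binding remains an inference, and 25 nM cannot settle what happens at higher concentrations.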